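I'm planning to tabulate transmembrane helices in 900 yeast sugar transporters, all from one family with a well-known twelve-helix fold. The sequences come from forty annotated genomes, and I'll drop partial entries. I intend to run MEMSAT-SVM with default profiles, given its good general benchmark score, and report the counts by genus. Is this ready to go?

Best answer: You are relying on a reputation built on varied cases to cover many versions of one case. A method's track record reflects what it was tried on, and can flatter it elsewhere. Software that traces vessels well in chick membranes can invent branches in skin images, possibly because the vessels look different.

Here, one awkward helix shared across a genus could produce a whole block of wrong counts, which you might report as a change in architecture.

In human G protein-coupled receptors, this tool can return the expected count only about half the time, despite its benchmark, its profiles and the familiar fold. Even for those receptors, labs get inconsistent predictor rankings, so for your transporters this is a suspicion to test.

Add a pilot. Run several different algorithms on well-characterized members of each large subfamily, favouring those with experimental topology. A suitable tool should consistently find twelve. Report curated counts or a consensus constrained by that evidence, and look at each departure from twelve before calling it real.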